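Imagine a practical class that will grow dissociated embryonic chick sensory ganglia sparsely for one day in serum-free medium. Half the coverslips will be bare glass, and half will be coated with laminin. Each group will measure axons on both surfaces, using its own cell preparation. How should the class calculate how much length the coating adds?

Let B be a preparation's mean axon length on bare glass and C its mean on coated glass. The added length is D = C − B.

With the adhesion protein ALCAM, D is about zero in these cultures, even though ALCAM supports growth on nonstick backgrounds. Labs differ there, so judging ALCAM takes one's own blanks and dose series.

Here the coating is laminin, whose strong effect on these axons shows with ordinary coating, so C stands well above B. Coat as usual, calculate D for each preparation, and report the mean with its confidence interval.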